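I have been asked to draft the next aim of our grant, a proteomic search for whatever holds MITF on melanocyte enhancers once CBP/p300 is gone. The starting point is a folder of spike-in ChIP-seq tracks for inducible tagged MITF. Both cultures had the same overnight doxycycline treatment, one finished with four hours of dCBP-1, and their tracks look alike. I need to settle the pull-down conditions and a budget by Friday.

This whole aim assumes binding survived, yet I have no measurement of MITF abundance. Short CBP/p300 degradation can increase a doxycycline-driven protein, and more molecules binding less well could give these same tracks, even after spike-in normalisation. We might be hunting an anchor that doesn't exist. Evidence for such increases is narrow, so I'll quantify nuclear tagged MITF by immunoblot under both original conditions. If it differs, I'll adjust doxycycline in the degrader arm until it matches, then repeat the ChIP, rechecking protein and depletion. I'll budget for proteomics only if occupancy holds.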